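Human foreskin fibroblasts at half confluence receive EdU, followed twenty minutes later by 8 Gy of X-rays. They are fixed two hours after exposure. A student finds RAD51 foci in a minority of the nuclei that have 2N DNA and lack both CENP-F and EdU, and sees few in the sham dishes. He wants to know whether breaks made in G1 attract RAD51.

A nucleus fixed in G1 was either irradiated in G1 or born afterward from a damaged G2/M cell. Neither history involves replication during labeling, so EdU cannot separate them. Hence,

positive G1 nuclei = background + G1 responders + damaged daughters.

Subtracting sham removes only background. Removing daughters requires stopping division. Run parallel sham and irradiated dishes in 50 ng/mL nocodazole from one hour before exposure until fixation, excluding mitotic and 4N cells. Their difference estimates the response within G1. If only vehicle dishes show a G1 response, while S/G2 foci survive the drug, inheritance is the likely explanation.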